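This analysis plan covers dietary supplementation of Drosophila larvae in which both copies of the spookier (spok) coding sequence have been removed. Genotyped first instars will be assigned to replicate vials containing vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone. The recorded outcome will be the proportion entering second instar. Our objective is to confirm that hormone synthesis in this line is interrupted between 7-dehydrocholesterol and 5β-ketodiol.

The allele is a complete enzyme null, which leaves no residual Spok activity for surplus substrate to exploit. In knockdowns, early sterols can produce one molt without bypassing the defect, making an L3 comparison with ecdysone necessary. That mechanism is absent here, so entry into L2 will remain our endpoint. We will compare each supplement with vehicle, using the vial as the experimental unit and ecdysone as the positive control. Molting on 5β-ketodiol, with no improvement on either earlier sterol, will be taken as support for the expected interruption.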